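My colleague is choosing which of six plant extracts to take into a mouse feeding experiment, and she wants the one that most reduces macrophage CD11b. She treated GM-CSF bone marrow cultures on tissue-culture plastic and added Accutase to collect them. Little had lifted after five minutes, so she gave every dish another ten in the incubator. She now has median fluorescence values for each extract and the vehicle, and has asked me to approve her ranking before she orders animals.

The order should wait, because the harvest can lower the very signal being ranked. Accutase at 37°C reduces CD11b staining on these cells, probably by proteolysis. Giving every dish the same incubation does not ensure the same loss. An extract that changes spreading, for example, might change how much protein the enzyme reaches.

She should repeat the experiment with fresh cultures. After a rinse in PBS without calcium or magnesium, each dish gets ten timed minutes of room-temperature Accutase on the bench. She should transfer the released cells to cold medium with 10% serum, gently scrape the rest into cold PBS, and combine them. Plenty will need scraping, and that is no reason to add heat or time.

Support for these conditions rests on few replicates, so she should also harvest matching vehicle and extract dishes with EDTA on ice for 15 minutes, followed by scraping. If the Accutase-to-EDTA intensity ratio in matched live gates falls below one beyond replicate scatter, she should digest more briefly or use EDTA. Then she can rank the extracts.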